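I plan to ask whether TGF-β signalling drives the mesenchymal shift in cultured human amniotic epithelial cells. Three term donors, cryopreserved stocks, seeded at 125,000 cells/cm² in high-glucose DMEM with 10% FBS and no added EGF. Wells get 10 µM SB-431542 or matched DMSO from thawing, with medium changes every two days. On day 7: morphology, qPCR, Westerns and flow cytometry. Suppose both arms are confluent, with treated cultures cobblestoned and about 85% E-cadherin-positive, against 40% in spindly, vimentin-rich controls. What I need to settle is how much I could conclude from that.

I'm reading the fraction of cells with surface E-cadherin, supported by shape and vimentin. A fraction can rise because cells keep their phenotype or because the other cells disappear. If the inhibitor did nothing to the transition, I'd expect similarly spindly cultures in both arms, unless it selected between populations.

Could toxicity do that? Going from 40% to 85% by killing alone would require removing nearly nine-tenths of the negative cells, about half the culture, while sparing the positive ones. Regrowth could conceal some loss, but 10 µM is a standard, generally tolerated concentration, and blocking TGF-β usually relieves epithelial growth arrest. A confluent cobblestone sheet fits poorly with substantial poisoning. Similarly, seeding this densely without EGF leaves limited room for a small stromal contaminant to take over the controls. I think selection is unlikely to dominate, although starting purity and final cell counts would bound it.

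Could the flow signal mislead me? Trypsin can strip E-cadherin, but it would have to do so far more in controls, and it couldn't produce spindly, vimentin-rich cells in the dish beforehand. Westerns from directly lysed wells provide a separate check.

The real limit is what the drug distinguishes. SB-431542 inhibits ALK4 and ALK7 as well as ALK5, so it blocks activin and Nodal signalling alongside TGF-β. TGF-β is the likeliest driver, but it could come from the serum or the cells. That narrows my wording without undermining the effect.

If the pattern holds across the three donors, I can conclude that SB-431542 largely prevents the mesenchymal shift over seven days, and that TGF-β-family signalling through ALK4/5/7 is a major driver under these conditions. Reduced phospho-SMAD2 would confirm pathway inhibition, and a neutralising antibody would test TGF-β itself. Since treatment began at thawing, I have shown prevention, leaving reversal, an autocrine source and preserved cell function untested.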